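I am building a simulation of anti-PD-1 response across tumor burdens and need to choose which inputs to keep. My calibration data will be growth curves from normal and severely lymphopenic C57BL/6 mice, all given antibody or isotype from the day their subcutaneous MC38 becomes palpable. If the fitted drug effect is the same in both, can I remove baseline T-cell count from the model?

Those curves cannot justify removing it. Newly palpable MC38 can respond with very few T cells in the host, whereas a deficit emerges in advanced tumors treated with chemoradiotherapy first. Your simulation would extend an early-treatment result to every burden.

Ask your collaborators for a size pilot in normal mice that includes 100–200 mm³, where responses are inconsistent across labs, followed by a host comparison at the largest responsive size. If advanced tumors resist in controls, request cohorts given chemoradiotherapy first and use them to calibrate only that regimen. Meanwhile, keep T-cell count in.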